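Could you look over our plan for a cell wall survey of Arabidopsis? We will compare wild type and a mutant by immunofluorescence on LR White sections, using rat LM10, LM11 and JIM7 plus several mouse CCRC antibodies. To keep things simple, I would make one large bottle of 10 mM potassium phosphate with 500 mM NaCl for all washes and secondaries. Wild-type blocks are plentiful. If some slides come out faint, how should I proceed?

Most people would add more antibody or lengthen the exposure, especially if the CCRC slides looked good. Neither tells you whether a faint slide reflects the wall or the labeling, and your shared bottle makes that a real concern. On Arabidopsis sections in LR White, the LM and JIM antibodies bind less consistently with 500 mM NaCl in the wash. CCRC slides cannot serve as their control.

I would organize the work as follows.

Begin by making a second bottle containing 10 mM potassium phosphate, pH 7.2, and 100 mM NaCl, which is 5.84 g/L instead of 29.2 g/L. Use it to wash the rat-antibody slides and to dilute their secondary. All three of your rat antibodies give interpretable results this way. Keep the CCRC antibodies on their own slides with the original bottle.

Which individual antibodies suffer, and how much the change buys you, are still unclear, so compare the bottles before relying on any high-salt result. For each rat antibody, put adjacent sections of known positive wild type on about six slides and divide them equally between the buffers. Change nothing else, including lots, dilutions, timing and camera exposure. Add a no-primary slide to each set so that you can recognize any extra background at low salt. Do it all again on another day, since the trouble need not appear in every run.

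Then decide for each antibody. Brighter or more reproducible specific signal at 100 mM means you should switch and repeat anything labeled earlier. Good results in both buffers on both days mean you can keep the original. Poor results in both send you to the primary, the secondary and the tissue preparation.

Finally, process mutant and wild type side by side in the chosen buffer. If the mutant stays faint over repeated runs at 100 mM while wild type is bright, report that it has fewer accessible binding sites for that antibody.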